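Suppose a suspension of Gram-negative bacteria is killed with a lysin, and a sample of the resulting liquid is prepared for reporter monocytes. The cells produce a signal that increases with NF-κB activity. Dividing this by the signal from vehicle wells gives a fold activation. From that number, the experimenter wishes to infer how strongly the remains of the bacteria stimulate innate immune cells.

In the assay's linear range, write the unfiltered fold as U = 1 + S + A. Here 1 is baseline, S comes from material that passes a 0.22 µm filter, and A comes from material that is retained.

Routine filter sterilization leaves F = 1 + S. Subtraction gives A = U − F, so the share lost is (U − F) / (U − 1), provided U clearly exceeds 1.

If a cationic lysin gathers most stimulatory molecules into large aggregates, S approaches zero. F then approaches baseline however large A is, so U must be measured directly.

That requires sterility without a membrane. Choose a fully bactericidal treatment, plate 100 µL with the lysin neutralized, and accept only samples yielding no colonies after at least overnight incubation at 37°C. Assay matched unfiltered and filtered portions, confirm monocyte viability, and report U as the result. Centrifugation may also subtract material, so compare whole lysate with supernatant by the same formula.

Aggregation remains a hypothesis with little evidence behind it, but this calculation measures your own loss whatever its cause.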